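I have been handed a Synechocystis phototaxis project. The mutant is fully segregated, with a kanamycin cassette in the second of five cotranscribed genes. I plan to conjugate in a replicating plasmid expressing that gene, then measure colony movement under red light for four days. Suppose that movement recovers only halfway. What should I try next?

A stronger promoter is tempting, but that assumes I know where the first half came from. I would be giving a cell a second copy of sequence it already holds, and such copies can recombine and change the original site. My cassette may silence the last three genes, and a crossover could restart them. I might then spend weeks tuning a gene that contributes little.

Plasmids carrying only the disrupted gene can bring back downstream expression, even across independent clones. Recombination is the likely explanation, and I can't assume that it happens here. So I will first run downstream RT-qPCR on wild type, mutant, empty-vector and rescued cells from the assay plates. I will also check rescued clones by junction PCR for integration, and with primers outside the cloned region for repair. If downstream expression has returned, I will make an unmarked in-frame deletion, complement it from a distant site with minimal shared sequence, and measure expression again.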